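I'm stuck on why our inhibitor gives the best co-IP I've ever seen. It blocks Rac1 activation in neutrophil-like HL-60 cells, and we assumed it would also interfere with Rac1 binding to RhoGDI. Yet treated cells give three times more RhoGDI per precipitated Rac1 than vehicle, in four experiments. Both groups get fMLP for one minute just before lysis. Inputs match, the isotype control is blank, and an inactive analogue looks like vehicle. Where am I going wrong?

Probably only in the assumption. RhoGDI preferentially holds inactive, GDP-bound Rac1, and fMLP promotes its release. Blocking activation should therefore leave more complex than in stimulated vehicle cells, just as you see.

Run vehicle and inhibitor with and without fMLP, alongside a PAK-PBD pulldown. If the drug prevents release, RhoGDI recovery will drop with fMLP in vehicle but stay near resting levels with inhibitor. Keep 5 to 10 mM MgCl2 in the buffers to retain bound nucleotide.

If recovery also rises without fMLP, the drug may suppress basal activation or stabilize the complex directly. Adding it to untreated lysate helps distinguish these, since an increase there favors stabilization. For confirmation without an IP, check whether it prevents Rac1 from moving to the membrane fraction.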